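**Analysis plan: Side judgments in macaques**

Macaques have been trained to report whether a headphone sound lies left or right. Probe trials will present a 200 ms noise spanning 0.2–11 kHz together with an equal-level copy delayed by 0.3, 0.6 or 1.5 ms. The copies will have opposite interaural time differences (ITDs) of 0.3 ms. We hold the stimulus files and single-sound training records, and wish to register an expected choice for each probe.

**Primary predictions.** For delay D and ITD magnitude T, we will compare the lead-side gain, 2|cos(πf(D+T))|, with the lag-side gain, 2|cos(πf(D−T))|, at every stimulus frequency f. We predict lag choices at 0.3 ms, where level differences agree, and lead choices at both longer delays, where they alternate. The lead-side notch near 560 Hz at 0.6 ms will not override this, because a single region misrepresents an alternating spectrum.

**Ongoing timing.** Long-term phase averages lead-favoring envelope rises with lag-favoring falls. We will therefore extract Hilbert envelopes and phases from gammatone bands spanning 0.2–1.5 kHz. Each envelope derivative will be standardized against its overlap mean and standard deviation, giving z. Instantaneous ITDs, calculated as interaural phase over 2πf, will be weighted by 1/(1+exp(−z)) multiplied across ears. Whole-stimulus histograms, averaged over bands and 100 tokens, should lean toward the lead.

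**Controls.** Unweighted overlap histograms should center near zero. Subtracting choices for independent noises will estimate the overlap's behavioral contribution.

**Limits.** These expectations come from humans at one ITD, and the weighting is hypothetical. Pilot sessions will check whether and where macaques reverse.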